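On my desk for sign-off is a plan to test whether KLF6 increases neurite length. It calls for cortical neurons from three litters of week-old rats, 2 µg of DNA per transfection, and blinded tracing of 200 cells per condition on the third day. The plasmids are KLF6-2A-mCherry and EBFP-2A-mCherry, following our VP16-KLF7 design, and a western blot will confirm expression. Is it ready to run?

The sampling looks sound. What stops me is that an engineered form of the protein is being checked only for its presence. A protein can be made, run at about the right size and still deliver much less activity than the unmodified gene would. Success with a cousin does not fill that gap.

Here the red cells and the blot would both reassure me, and so would our history with KLF7. If lengths barely moved, I would write "expressed but inactive" about a gene that works.

KLF6 is known to be vulnerable in this way. Unlike VP16-KLF7, it can have little effect on growth when followed by 2A-mCherry. The evidence is limited, and leftover residues, incomplete separation and lower expression are all unproven explanations. Still, the plasmids must change before I sign.

I will specify untagged KLF6 with its own stop codon under CMV, and plain EBFP in the matching backbone. Each transfection will contain 1.6 µg of one of these and 0.4 µg of a separate EGFP reporter, which gives four parts to one. We will immunostain to confirm that green neurons have extra KLF6, and trace βIII-tubulin in green cells using the planned numbers.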